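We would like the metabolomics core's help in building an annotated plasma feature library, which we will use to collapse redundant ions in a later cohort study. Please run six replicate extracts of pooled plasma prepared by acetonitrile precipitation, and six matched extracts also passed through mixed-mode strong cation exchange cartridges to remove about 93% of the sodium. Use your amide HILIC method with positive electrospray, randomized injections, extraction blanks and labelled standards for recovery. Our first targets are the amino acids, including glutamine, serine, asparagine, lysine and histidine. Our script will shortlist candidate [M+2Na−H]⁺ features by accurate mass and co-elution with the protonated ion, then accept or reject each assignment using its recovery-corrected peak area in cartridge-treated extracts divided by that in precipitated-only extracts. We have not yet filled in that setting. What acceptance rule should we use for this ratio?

An ion carrying two sodiums ought to weaken when 93% of the sodium is removed, so my first thought is to require a ratio well below one. But that treats sodium in the vial as a measure of sodium in the spray when each amino acid elutes, and on amide HILIC those can be very different.

Sodium is retained and elutes as its own band. An amino acid inside that band may lose much of its adduct after cleanup. One eluting elsewhere may draw its sodium from solvents, glassware and tubing, leaving its ratio near one. Reducing the load can also change the band's width and position, altering which compounds overlap it. And where salt was suppressing ionization heavily, removing it could increase a real adduct's absolute area, since 7% of plasma sodium is still a substantial supply. I would not expect glutamine, serine and asparagine necessarily to behave like the later eluting lysine and histidine.

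A low ratio isn't specific either, because an unrelated salt cluster or a compound lost on the cartridge could fall just as far. Randomization deals with drift, blanks expose background features, and six replicates give precision, but none tells me which way a true adduct should move. Recovery correction accounts for amino acid losses without answering that question, and if it uses the standard's protonated signal, it also folds in that ion's own change in suppression and adduct formation.

The labelled standards do offer a direct check. A co-eluting labelled amino acid meets the same sodium as its natural counterpart, so its disodium adduct should rise or fall by the same factor. That comparison can come from the injections you have already requested, provided each target has its own labelled analogue with a detectable adduct.

I am therefore fairly sure that any universal cutoff would risk rejecting real adducts, and I would leave that filter off. Accept a candidate when its mass and peak shape fit and its ratio agrees, within replicate uncertainty, with that of the corresponding labelled adduct calculated in the same way, whether that is below or above one. Where there is no such reference, keep the assignment provisional and don't use the ratio to reject it or to collapse it in the cohort.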